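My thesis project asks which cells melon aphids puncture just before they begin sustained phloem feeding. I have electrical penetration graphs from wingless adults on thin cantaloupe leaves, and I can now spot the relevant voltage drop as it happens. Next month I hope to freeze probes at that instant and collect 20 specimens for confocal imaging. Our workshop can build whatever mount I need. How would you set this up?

Pour the liquid nitrogen on the upper face of the leaf while the aphid feeds upside down beneath it. Hitting the insect itself looks faster, but it tends to tear the aphid away, stylets included, leaving nothing to mark the punctured cell.

Ask the workshop for a swiveling leaf support with an access hole and its own terminal for the gold wire, so that the tether moves with the leaf. Place the aphid on the upturned underside, wait for it to grip, and slowly swing it underneath. Pour at the voltage drop with the recorder running, then immediately bury the leaf in powdered dry ice and detach it into 95% ethanol chilled on dry ice. Accept a specimen only if the signal persisted until freezing and you can see the tips.

Stylets will probably survive in place in just a third to a half of your freezes. Plan on a minimum of 40 to 60, with more to cover dissection. The gain from this orientation has not been quantified, so let a practice run set your final number.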